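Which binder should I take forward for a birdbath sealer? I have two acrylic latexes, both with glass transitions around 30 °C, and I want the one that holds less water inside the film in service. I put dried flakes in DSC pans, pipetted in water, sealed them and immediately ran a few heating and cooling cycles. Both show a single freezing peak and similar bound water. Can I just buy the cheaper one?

Don't choose yet. Your flakes probably had too little time to absorb water, even with cycling. That can hide the freezing bound water peak and up to half the bound water, so the tie may be false.

Weigh fresh dry pieces, immerse them in plenty of deionized water for a week, then seal and cycle them. From the final cooling scan, calculate (total water − free water)/dry mass and compare binders on that. Evidence for this timing covers few formulations, so weigh spare pieces daily to see whether uptake has levelled off.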